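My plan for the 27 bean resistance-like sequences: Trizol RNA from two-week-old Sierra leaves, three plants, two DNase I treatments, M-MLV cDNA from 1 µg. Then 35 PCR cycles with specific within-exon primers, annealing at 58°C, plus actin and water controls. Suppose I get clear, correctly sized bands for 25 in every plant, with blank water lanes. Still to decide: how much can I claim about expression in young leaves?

If your conclusion proved wrong despite good actin bands and blank water lanes, the step to suspect would be DNA removal. Within-exon primers give the same product from genomic DNA and cDNA, and water contains none of your RNA preparation, so those controls would miss carryover.

How much would have to survive? A haploid bean genome weighs about 0.6 pg, and a clear band at 35 cycles generally needs tens of copies, or roughly 10 pg per reaction. Suppose your Trizol RNA starts with 1% DNA, which is 10 ng per microgram. If each DNase treatment removes roughly 99%, about 1 pg remains, and only a fraction enters each PCR. Even tenfold poorer removal at both steps would leave only around the detection threshold. Clear false bands for 25 targets in all three plants would need both digestions to work badly throughout, which is possible but unlikely. The two negative targets add reassurance, provided their primers amplify genomic DNA. Many resistance genes are also transcribed at low levels without infection, so your result is biologically unsurprising.

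The other route to error is amplification of a transcribed paralog, since these families contain close relatives. With specific primers, that might misassign an occasional sequence, but it is unlikely to change the overall picture. Sequencing products from the most similar members would resolve it.

You can reasonably claim that transcripts of 25 of the 27 sequences are detectable in two-week-old Sierra leaves under your growth conditions. Run a no-RT aliquot of each RNA alongside to document DNA removal; I expect it to be blank. Describe the other two as not detected, rather than silent. These endpoint bands support presence of transcript, but not relative abundance, leaf specificity or a role in resistance.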